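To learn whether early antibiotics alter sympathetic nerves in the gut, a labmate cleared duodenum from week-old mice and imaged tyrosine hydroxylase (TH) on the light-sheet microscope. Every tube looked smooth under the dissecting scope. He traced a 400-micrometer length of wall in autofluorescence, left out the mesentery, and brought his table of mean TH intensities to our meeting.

His table could reflect dissection as much as antibiotics. A tube stripped of outer muscle and myenteric plexus can still look smooth, and single slices scarcely reveal the loss. He should first make 3D surface models from both channels, examine all sides for exposed submucosa, and restrict measurement to stretches with complete myenteric and submucosal plexuses.

Leaving out the mesentery can also spare bright axon bundles pressed against the wall. He should turn TH on, follow these in from outside and remove them, then recalculate the means, working blind to treatment throughout.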